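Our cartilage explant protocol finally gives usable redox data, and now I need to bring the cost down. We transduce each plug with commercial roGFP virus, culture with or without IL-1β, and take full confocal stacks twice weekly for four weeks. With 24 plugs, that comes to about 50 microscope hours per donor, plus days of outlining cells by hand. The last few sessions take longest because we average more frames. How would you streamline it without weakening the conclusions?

I'd image less often, take fewer slices and automate the outlining, testing each cut on your existing data first. Reanalyse completed donors using only baseline and days 7, 14 and 28, then using every second or third slice. If the IL-1β effect and its uncertainty barely change, adopt that scheme, keeping an earlier session if the response peaks there. Halving the sessions alone saves about 25 hours per donor.

For redox ratios, you need a representative sample of cells rather than complete reconstructions. Try three fields per plug with five planes about 10 to 15 µm apart, at consistent depths and away from cut edges. A 512-pixel frame and a pinhole near two Airy units are usually adequate.

The extra averaging deserves a check, because it suggests your signal is fading. Declining expression is likeliest, particularly with adenovirus, followed by bleaching or cell death. Compare repeatedly imaged plugs with a few imaged only at day 28, and add a viability stain. If only the repeatedly imaged plugs are dim, fewer sessions will help. If both are dim but alive, finish earlier or pilot a longer-lasting vector such as AAV. Include untransduced plugs with and without IL-1β, since matrix autofluorescence at 405 nm can masquerade as oxidation as the sensor fades.

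Also check in your existing stacks whether both channels fade faster with IL-1β. Prolonged redox stress may disable some sensors, though this is uncertain for roGFP. Compare only days when both groups stay above background and respond to DTT and diamide, and report dark plugs per group as unmeasurable. If late sessions fail that test, replace them with 4-hydroxynonenal staining of fixed plugs, which shows oxidative damage without the sensor.

For outlining, run Cellpose or StarDist on the sum of both channels, so that detection depends less on redox state. Your manual outlines are ready-made training data. Hold back one donor and confirm that automated and manual ratios agree, especially in late, treated samples.

Only then consider fewer plugs. Four to six per condition, plus background and DTT and diamide calibration controls, is a reasonable target if resampling your data supports it, and that saves virus too. Keep the number of donors, because they are your independent replicates. Run the next donor on the lean protocol with a few plugs on the old schedule to confirm the results are comparable.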